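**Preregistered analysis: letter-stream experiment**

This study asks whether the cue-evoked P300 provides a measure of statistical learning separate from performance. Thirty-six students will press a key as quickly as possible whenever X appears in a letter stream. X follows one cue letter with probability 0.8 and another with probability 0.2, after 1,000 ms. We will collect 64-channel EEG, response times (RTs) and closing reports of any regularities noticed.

The raw high-minus-low difference cannot settle this question, because knowledgeable students may show an enhancement only when they actually prepare. We will therefore compare it with two further contrasts, using parieto-occipital amplitude 300–600 ms after cues preceding detected targets, split by awareness and session half.

**Matched contrast.** Each low-probability trial will be paired with the same student's unused high-probability trial that is nearest in time and within 5 ms in RT. We will average the high-minus-low differences and repeat at 10 and 15 ms.

**Speed contrast.** Within students, we will pair high-probability trials from the fastest and slowest RT thirds and average fast minus slow.

**Interpretation.** An absent matched effect alongside a speed effect resembling the raw difference will indicate proactive cue use, leaving reports as our knowledge measure. A matched effect at all tolerances will support sensitivity beyond speed. Earlier results conflict, so readers should check either interpretation against our participant-bootstrapped intervals, which may leave room for a small knowledge signal. We will also report residual RT imbalance and pairs per student.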